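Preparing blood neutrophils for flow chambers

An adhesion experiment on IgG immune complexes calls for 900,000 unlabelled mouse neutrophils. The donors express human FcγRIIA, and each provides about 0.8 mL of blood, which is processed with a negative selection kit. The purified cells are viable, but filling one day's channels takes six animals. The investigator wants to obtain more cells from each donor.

Mouse neutrophils often carry bound platelets, and these aggregates are probably discarded during selection. Slow centrifugation removes only free platelets, so the remedy is to deplete platelets before bleeding. Yield may double or triple, although the evidence is thin and a pilot is necessary.

With ethics approval, inject about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day beforehand, giving controls an isotype antibody. Handle donors gently because they bleed easily, and watch this strain closely for shock or thrombosis. Confirm by CD41 staining that platelets have fallen by more than 90%. Bleed terminally into anticoagulant, then count neutrophils before and after selection. Adopt depletion if the fraction recovered rises while purity, viability, CD62L and CD11b remain comparable.

Compare adhesion too, remembering that healthy mouse neutrophils may need platelets to adhere to immune complexes at 2 dyn/cm². If binding is poor, try lower shear and channels pre-perfused with platelets from undepleted FcγRIIA transgenic donors. Ordinary mouse platelets lack Fcγ receptors.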